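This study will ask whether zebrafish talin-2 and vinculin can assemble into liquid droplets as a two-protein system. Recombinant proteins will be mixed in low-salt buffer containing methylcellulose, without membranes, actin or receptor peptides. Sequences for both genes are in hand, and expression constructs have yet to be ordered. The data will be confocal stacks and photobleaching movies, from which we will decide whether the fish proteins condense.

We will base the primary test on full-length vinculin with both head–tail contacts disrupted, transferring human N773A/E775A and K944Q/R945Q/K1061Q to the fish protein by alignment. The customary head-only double mutant retains one contact, and isolated D1 probably cannot cross-link talin dimers. Neither is expected to condense autoinhibited talin-2, so their failure will not count as evidence against condensation.

The outcome will be total droplet volume per imaged volume after one hour at room temperature. We will begin with equimolar mixtures of 1 to 6 µM, using dimerisation-competent talin-2, 0.25% methylcellulose and 50 mM KCl, adjusted for stock carry-over.

A positive call will require spherical bodies that fuse and recover after bleaching at matched ages. They must be lost when the A50I equivalent blocks talin binding, and strongly reduced without talin's dimerisation domain.

Transfer to zebrafish is an assumption. We will check it by comparing wild-type, double and fivefold variants, with the human fivefold mutant and talin-2 as a positive control. Conclusions will be limited to this buffer.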